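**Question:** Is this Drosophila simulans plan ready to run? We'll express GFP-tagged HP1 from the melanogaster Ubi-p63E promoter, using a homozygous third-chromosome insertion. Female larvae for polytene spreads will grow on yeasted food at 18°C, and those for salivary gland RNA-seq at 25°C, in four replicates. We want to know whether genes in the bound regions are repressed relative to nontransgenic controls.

**Best answer:** Your two measurements come from animals raised differently, yet you'll read them as describing one animal. A shared genotype fixes the number of gene copies. It doesn't fix the amount of protein, because production and removal needn't respond equally to the environment.

If your cool larvae contain more HP1, it could occupy regions that are empty in the sequenced larvae. You would then report binding without repression at genes that were never bound in the RNA samples.

There is a particular reason to suspect that direction. In melanogaster females, MSL1 and MSL2 co-expressed from Ubi-p63E at 86Fb are more abundant at 18°C than at 25°C, the reverse of the GAL4/UAS trend. The cause is unknown, and your species, protein and insertion would need their own test.

Before sequencing, blot female salivary glands from independent rearings at both temperatures. Use an HP1 antibody, include wild-type glands, and quantify against a twofold dilution series and a loading control. If the cold-to-warm ratio is close to one, dose is unlikely to distort your comparison. If it is higher, confirm the key bound regions in spreads from 25°C larvae before matching them to expression.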